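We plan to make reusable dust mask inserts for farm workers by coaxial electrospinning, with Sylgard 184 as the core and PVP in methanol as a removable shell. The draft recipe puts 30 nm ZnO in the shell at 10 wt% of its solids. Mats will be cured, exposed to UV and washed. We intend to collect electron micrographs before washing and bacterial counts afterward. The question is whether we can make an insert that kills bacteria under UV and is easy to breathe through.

The recipe must change before we collect data. With this much ZnO in the shell, the finished mat will be nearly airtight, and much of the ZnO will leave in the wash. Our planned micrographs would miss the failure because the fibers look smooth and bead-free while the shell is on.

Preparation and analysis will run in this order.

1. Spin every mat with no particles in the shell. Collect at 100 °C, hold at that temperature for another 24 hours, and rinse three times with 5 mL of ethanol.
2. Reserve several plain mats as controls, since their airflow varies widely.
3. Immerse each 6 cm test mat in 9.1 mL of 0.108 mg/mL ZnO in isopropanol, nominally about 4 wt%. Irradiate at 365 nm and 5 mW/cm² for two hours. Adding ZnO at this stage retains more of it and leaves airflow little changed in most mats, although the fibers partly fuse. This loading suffices to kill bacteria under UV.
4. Measure airflow through fully washed mats at 100 Pa. Compare individual values with the controls and with the commercial-mask range of 80–180 L/(m²·s).
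5. Count viable bacteria after UV exposure on treated and plain mats, and measure particle filtration in a separate test.

The report can state that we avoided shell loading because it nearly eliminates airflow, most likely by constricting or sealing the pores between fibers. It would overreach to write that ZnO prevents the silicone from curing. Undercured cores merging in the wash is just one candidate explanation, alongside cured fibers sticking together under ZnO and UV. Any statement about dust capture must rest on our filtration measurements.

We will advance only mats that receive their ZnO after washing and then pass the airflow, bacterial and filtration tests.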